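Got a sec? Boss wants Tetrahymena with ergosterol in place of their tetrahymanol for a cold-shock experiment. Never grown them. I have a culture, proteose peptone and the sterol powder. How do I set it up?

Just grow them with ergosterol in the medium. They take it up and shut down tetrahymanol synthesis themselves, so growth dilutes out the old material.

Autoclave 2% proteose peptone, ideally with 0.1% yeast extract, and add about 10 µM sterile ferric chloride. Dissolve ergosterol at 2 mg/mL in warm ethanol, then swirl 0.25 mL into 50 mL of warm medium, giving 10 µg/mL. Slight haze is fine. Make the stock fresh and keep everything dark, since ergosterol oxidises readily. Give a control flask the same 0.5% ethanol.

Once the medium has cooled, inoculate at about 5,000 cells/mL in a 500 mL flask, since they need a shallow, well-aerated layer. Use sterile technique and grow at 30°C for T. thermophila or 25 to 28°C for T. pyriformis (27°C if unsure), still or gently shaken. Expect doubling every three to four hours. At around 200,000 cells/mL, dilute into fresh ergosterol medium and repeat, giving about ten doublings overall.

Cold-shock both cultures in log phase at matched density and volume. Confirm the swap once by GC-MS of washed cells, and add another passage at 20 µg/mL if tetrahymanol lingers. Spin gently, about 600 g for three minutes, and decant immediately because they swim out of the pellet. Keep your backup culture at room temperature, never in the fridge.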